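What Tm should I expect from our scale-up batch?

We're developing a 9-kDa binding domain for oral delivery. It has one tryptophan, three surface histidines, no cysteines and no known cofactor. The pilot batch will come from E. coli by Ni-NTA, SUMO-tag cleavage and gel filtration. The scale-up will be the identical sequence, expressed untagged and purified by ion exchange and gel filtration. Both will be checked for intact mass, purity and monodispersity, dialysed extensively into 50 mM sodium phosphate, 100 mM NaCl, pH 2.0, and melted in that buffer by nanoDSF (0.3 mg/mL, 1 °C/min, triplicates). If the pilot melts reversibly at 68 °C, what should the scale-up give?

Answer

With the same sequence in the same buffer, a reversible melt should be independent of purification history, unless something from that history stays with the protein. The most interesting candidate here is nickel. Your pilot sees Ni-NTA, and three surface histidines could conceivably hold leached metal, stabilizing the fold and giving a Tm that the untagged batch never reaches. Denaturing intact mass could easily miss that.

At pH 2.0, though, those histidines are about four units below their usual pKa and are overwhelmingly protonated, as are most carboxylates that might help coordinate a metal. You have no cysteines or known cofactor site, and extensive dialysis removes whatever is released. Nickel stabilization is therefore not a credible source of the 68 °C under your conditions.

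The N-terminus is another possible difference, since SUMO cleavage leaves a defined end whereas direct expression can leave an initiator methionine. An extra residue can matter in a 9-kDa domain, but it adds an obvious 131 Da, so your planned mass check already establishes whether the products really are identical. Salt carried over from ion exchange could also matter, because anions stabilize highly protonated proteins in acid. Again, dialysis brings both batches to the same phosphate and chloride concentrations, which will swamp any remaining traces.

Finally, a single tryptophan reports on its own surroundings, so the fluorescence transition could reflect local loosening or aggregation instead of global unfolding. Reversibility argues against aggregation, and even a local transition should recur at the same temperature in the same molecule. You have also matched concentration and heating rate, so any self-association or acid damage during the scan should be comparable between batches.

Expect 68 °C, give or take about a degree, and expect it to be reversible again. I'd be very confident of that for a batch that passes the mass, purity and monodispersity checks you list, and I wouldn't add anything to the protocol.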